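How much has to go right before an assay says yes? A bacteriophage makes a plaque, a clear spot in a bacterial lawn, only by spreading through agar over repeated rounds of infection. It can multiply in a strain without managing this, so counting plaques overlooks some true hosts.

A helicase, which separates DNA strands, is tested for passing a bound protein by how much DNA it unwinds. But it must first load. Attaching the obstacle beforehand can lower the yield, probably by hindering loading, and a capable enzyme seems blocked. Each assay demands something besides the ability under test.

Consider a case from cardiac pharmacology.

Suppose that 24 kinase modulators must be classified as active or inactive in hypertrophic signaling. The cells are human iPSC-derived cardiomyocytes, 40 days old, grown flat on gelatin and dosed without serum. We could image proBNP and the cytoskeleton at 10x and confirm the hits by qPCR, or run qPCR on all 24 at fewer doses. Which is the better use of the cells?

Imaging also makes an additional demand. Gene induction corresponds to phage multiplication or helicase passage, and a visibly altered cell to the plaque or the unwound DNA. The first design will therefore tend to lose real actives, and its confirmation step cannot recover compounds already discarded. The helicase assay can be repaired by reordering the additions, but here, as with the phage, we need another measurement.

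Choose the second design, because compounds that raise NPPA or NPPB mRNA two- to fivefold can look negative by both proBNP and morphology. Even endothelin-1 can leave cell area unchanged and reduce fiber area by about a fifth, while raising intensity by about a third. Measure both transcripts after 24 hours at nontoxic doses, against two reference genes. Accept negatives only when endothelin-1 and a moderate control, 10 nM bryostatin-1, both respond.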